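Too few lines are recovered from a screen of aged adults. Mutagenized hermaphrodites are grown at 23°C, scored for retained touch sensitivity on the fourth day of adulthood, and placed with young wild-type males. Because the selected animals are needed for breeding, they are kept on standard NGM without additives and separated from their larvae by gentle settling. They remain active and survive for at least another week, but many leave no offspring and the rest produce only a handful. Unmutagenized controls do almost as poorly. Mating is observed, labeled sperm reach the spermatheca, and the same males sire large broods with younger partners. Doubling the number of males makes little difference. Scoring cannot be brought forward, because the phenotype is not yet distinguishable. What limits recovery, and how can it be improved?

Recovery is most likely limited by reproductive aging of the mothers. Oocyte production and quality decline well before movement or survival, and faster at 23°C. The controls exclude mutagen damage as the main cause, and sperm are evidently delivered, so more males cannot help.

The first change to try is a brief FUdR pulse. Continuous FUdR prevents breeding, but one day of it at the onset of adulthood can increase the offspring from day 4 matings. Give 25 µM from 48 to 72 hours after egg preparation, wash onto seeded, drug-free NGM, then score and add young males as before. The mechanism and size of the gain are uncertain, so pilot it against untreated wild type before risking candidates, and check touch responses too, because FUdR can alter aging.

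The most dependable remedy, though more work, is to obtain offspring before scoring, omitting FUdR so that early eggs hatch. Single the F2s as L4s onto small plates or 24-well agar plates, let them lay for one or two days, and move the mothers to matching wells. Score on day 4 and recover each hit from its earlier brood. A homozygous mother gives homozygous self progeny, which can be retested directly. If singling is too laborious, keep pools of 10 to 20 mothers, save their larvae, and rescreen positive pools clonally. Holding the broods at 15°C buys time.

If bulk culture is essential and the pulse is not enough, try 20°C, after confirming that the phenotype still appears, since cooling may delay it just as much. Keep food abundant and settling brief. Mating on day 1 or 2 is another option, although exposure to males accelerates somatic decline and could affect scoring.

Compare conditions using about 20 unmutagenized mothers each, mated individually on day 4, and choose by the fraction leaving at least one fertile offspring. Count eggs as well, since dead embryos indicate poor oocyte quality, whereas few eggs suggest failing production or ovulation.

For existing hits, keep every larva. One cross offspring is sufficient, and a recessive phenotype should reappear in a quarter of its self progeny.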